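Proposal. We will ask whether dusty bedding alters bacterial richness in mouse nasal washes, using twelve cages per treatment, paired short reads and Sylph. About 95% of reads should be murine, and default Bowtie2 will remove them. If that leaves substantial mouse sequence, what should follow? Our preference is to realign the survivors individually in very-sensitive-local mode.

Review. Your fallback widens the net for background in samples where the signal is already sparse. Wherever detection rests on a few observations, removing even some of them can turn presence into absence.

Scarce nasal bacteria could thus disappear from both treatments, concealing an effect of bedding. Alternatively, the extra pass might remove false species arising from mouse reads.

In human nasal data, this step can cost about two-thirds of Sylph richness while abundance profiles look almost untouched. For mice that is only a suspicion, so test it on your real washes. Run default and sensitive unpaired filtering against the same mouse assembly, keep pairs with two surviving mates, and profile identically. Calculate 1 − (sensitive count / default count) per wash, which should be near zero if stringency is unimportant here. Present the bedding comparison both ways.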